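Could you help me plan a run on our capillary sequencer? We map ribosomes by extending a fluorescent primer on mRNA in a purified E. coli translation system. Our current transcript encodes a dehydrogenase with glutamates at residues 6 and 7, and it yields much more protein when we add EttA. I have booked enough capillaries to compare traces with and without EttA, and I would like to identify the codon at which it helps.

Add a third treatment, the ATPase-deficient mutant EttA-EQ2. A capillary trace, like a gel, reports only ribosomes still attached to the mRNA. Early acidic residues probably make ribosomes fall off, so your two traces could match even at a real rescue site. EQ2 binds ribosomes with an empty E site and cannot leave, which can hold them there.

1. Make a second template with both glutamates changed to glutamine.
2. Translate each template with buffer, 5 µM active EttA or 5 µM EQ2, giving six reactions.
3. For each template, include a ribosome-free control, a retapamulin reaction to mark initiation and a sequencing ladder.
4. Expect an EQ2 start-codon peak. Enough ribosomes can still escape to reach the motif, but lower the dose if you see only initiation.
5. Accept an internal peak only if it vanishes on the glutamine template under the same treatment. The P-site codon lies about 15–16 nucleotides upstream.

A motif-specific peak present with EQ2 but absent with buffer suggests a captured unstable complex. The approach rests on few templates, so check the responsible residue with reporter point mutations.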